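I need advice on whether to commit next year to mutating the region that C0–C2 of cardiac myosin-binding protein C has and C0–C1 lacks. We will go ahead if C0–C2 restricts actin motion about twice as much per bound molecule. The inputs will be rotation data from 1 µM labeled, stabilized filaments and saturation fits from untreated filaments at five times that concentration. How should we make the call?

Your inputs could create that twofold advantage by themselves. On the dilute filaments, C0–C1 binds at about half the level those fits predict, whereas C0–C2 matches its prediction below 10 µM. C0–C1 will therefore look artificially weak per molecule.

Before committing, sediment both fragments under the exact rotation conditions, including actin concentration, label, stabilizer, buffer and temperature, at every titration point. Graph the response against the bound fragment-to-actin ratio you obtain. Start the mutagenesis only if C0–C2 keeps its advantage at equal measured occupancy.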